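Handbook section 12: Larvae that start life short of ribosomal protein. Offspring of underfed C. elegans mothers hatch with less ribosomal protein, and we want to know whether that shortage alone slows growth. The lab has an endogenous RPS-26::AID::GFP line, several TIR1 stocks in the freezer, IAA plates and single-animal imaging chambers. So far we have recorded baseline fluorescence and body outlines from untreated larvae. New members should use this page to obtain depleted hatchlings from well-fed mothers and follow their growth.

1. Cross in sun-1p::TIR1 before testing doses, and make both loci homozygous. It acts in the germline and early embryo. Germline drivers are not interchangeable, and gld-1p can leave hatchlings unchanged even at 1 mM auxin. The ubiquitous eft-3p also targets the mother's soma. This ranking rests on one protein, so confirm it in step 4.
2. Raise mothers without auxin to L4, then give 250 µM IAA for 24 hours at 25°C. Keep untreated siblings, because the tag slightly reduces size.
3. Place 1.5- to 2-fold embryos in individual auxin-free chambers with abundant food, and image every 10 minutes to catch hatching.
4. Divide background-subtracted fluorescence by area at hatching, and normalize to controls. Expect only about a tenth less, so plan roughly 100 animals per condition across three experiments. If high doses change nothing, change the driver.
5. Estimate volume from straightened outlines, apply a three-point median filter, and fit ln(volume) against time by robust regression over hours 2.5-6. Later endpoints can miss the slowdown because animals largely recover during L1.

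This procedure cannot separate reduced maternal loading from embryonic degradation.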